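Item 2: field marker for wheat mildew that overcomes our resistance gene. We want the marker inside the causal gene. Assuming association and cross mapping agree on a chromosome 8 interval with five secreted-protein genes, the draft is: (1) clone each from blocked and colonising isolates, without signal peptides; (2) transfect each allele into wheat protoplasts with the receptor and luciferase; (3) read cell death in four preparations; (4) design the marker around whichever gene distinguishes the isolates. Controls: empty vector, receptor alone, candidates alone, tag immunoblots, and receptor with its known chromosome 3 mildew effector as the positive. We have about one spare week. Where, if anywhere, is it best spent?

Removing signal peptides keeps the candidates inside the protoplast, where an intracellular receptor can meet them. Overexpression might make some toxic or depress luciferase, but the candidate-only wells cover that. Receptor alone reveals autoactivity, and immunoblots expose missing protein. A tag could hinder function, though nothing here singles that out as worth the week.

What does the positive control tell us besides that the assay works? It shows that this receptor already recognises an effector encoded on chromosome 3. Yet the difference between blocked and colonising isolates maps to chromosome 8. With association and a cross agreeing, a misplaced interval is unlikely, so more mapping would add little.

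Why, then, would chromosome 8 decide the outcome? It might encode a second recognised effector, which the draft would find. But if colonising isolates still make the chromosome 3 effector, losing a second one should not by itself let them escape. A strong alternative is that the interval encodes a suppressor that blocks recognition of the known effector or the response to it.

Would the planned transfections reveal that? Each pairs a candidate with a resting receptor, leaving a suppressor nothing to suppress. Both alleles could give healthy protoplasts, every control could pass, and the causal gene would look just like its four neighbours. More preparations would only repeat that negative.

The missing comparison needs no new cloning, because the ten candidate constructs, receptor and trigger are already in the plan. An extra plasmid can itself weaken cell death by diluting expression, so the reference wells need the same total DNA, made up with empty vector.

Spend the week co-transfecting each allele with the receptor, the chromosome 3 effector and luciferase, alongside the original combinations. If a colonising allele restores luminescence more than its blocked counterpart, design the marker in that gene. If instead a blocked allele specifically triggers death in the original test, target that one. Should both alleles of one gene suppress equally, expression may be what differs, and its variants must track virulence in your mapped isolates before serving as the marker.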